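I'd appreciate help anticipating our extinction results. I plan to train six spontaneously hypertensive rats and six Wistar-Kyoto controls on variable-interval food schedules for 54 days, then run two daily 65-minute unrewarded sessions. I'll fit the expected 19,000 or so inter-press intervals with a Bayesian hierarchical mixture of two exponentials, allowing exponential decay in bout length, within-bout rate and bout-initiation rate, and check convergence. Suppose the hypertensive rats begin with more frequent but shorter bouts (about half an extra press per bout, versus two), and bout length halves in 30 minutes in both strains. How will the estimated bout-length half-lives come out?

A two-exponential mixture treats each interval as either a short pause within a bout or a longer wait before the next one. If L is the mean number of extra presses per bout, the within-bout share of intervals is L/(1 + L). The half-life of L is estimated from how that share falls over time, with starting length fitted separately. When L decays exponentially, the log odds of a within-bout interval fall along a straight line, whose intercept reflects starting length and whose slope gives the half-life.

In your hypertensive rats, L would go from 0.5 to 0.25 to 0.125 at 0, 30 and 60 minutes, giving within-bout shares of about 33%, 20% and 11%. The controls would go from 2 to 1 to 0.5, giving 67%, 50% and 33%. The slope is the same in both.

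The natural worry is that short bouts leave too few within-bout presses to estimate that slope. That would matter if you had only a few dozen, or if the two interval distributions largely overlapped. But 19,000 intervals is roughly 1,600 per rat, and even if the hypertensive group supplied only a third of the total, it would contribute roughly 1,500 within-bout intervals. Within-bout pauses are ordinarily much shorter than waits between bouts, and extinction tends to lengthen those waits. Hierarchical pooling will also steady the estimates for rats that press little. Short bouts may cost some precision, but there is no reason to expect them to create a strain difference at these counts.

You should recover half-lives near 30 minutes in both strains, with overlapping posteriors and a credible interval for their difference that most likely includes zero. The hypertensive estimate may be somewhat less precise. The strain differences will appear in the starting values, with more frequent bout initiation and shorter bouts in the hypertensive rats.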